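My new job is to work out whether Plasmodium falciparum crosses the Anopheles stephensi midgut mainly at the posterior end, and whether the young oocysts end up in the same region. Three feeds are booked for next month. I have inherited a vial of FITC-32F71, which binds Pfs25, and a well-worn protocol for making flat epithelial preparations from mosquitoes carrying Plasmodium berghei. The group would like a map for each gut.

Most people would fix flat sheets in paraformaldehyde and swap in this antibody. But 32F71 apparently cannot see ookinetes after that treatment, so I could map nothing in heavily infected guts while my uninfected controls looked perfect. I will locate invaders in oriented, Giemsa-stained 2 µm serial sections at 28–32 hours, and map oocysts by staining intact, unfixed guts at 56–62 hours. Acetone-fixed smears would serve only for bloodmeal counts. Since the evidence is limited, I will first stain known positive material with and without fixation.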